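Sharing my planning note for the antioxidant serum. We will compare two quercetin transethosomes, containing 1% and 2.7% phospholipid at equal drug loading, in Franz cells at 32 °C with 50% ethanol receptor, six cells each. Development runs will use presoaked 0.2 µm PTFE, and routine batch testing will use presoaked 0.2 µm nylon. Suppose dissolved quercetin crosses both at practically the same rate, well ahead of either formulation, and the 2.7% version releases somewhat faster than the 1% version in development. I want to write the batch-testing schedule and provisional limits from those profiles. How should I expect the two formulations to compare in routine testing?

The natural expectation is that the 2.7% version stays ahead on nylon. The pore ratings match, and neither membrane limits dissolved quercetin. Does nylon bind the drug? It can, but your solution control makes that a small concern. The shared ethanol receptor also makes a difference in sink conditions unlikely.

Could the order still flip? I first ask why the richer formulation is faster at all. Quercetin associates with phospholipid. At equal loading, more lipid should leave less free drug and slow its release. Your development result runs the other way. That hints that something besides free quercetin diffusion is setting the rate.

What might that be? Ordinary PTFE is hydrophobic. Phospholipid and surfactant can spread on it, help wet its pores and bring drug into them. More lipid could therefore improve transfer. Nylon is hydrophilic and already wets readily, so that advantage would largely vanish. Extra lipid would then mainly retain quercetin, or form a deposit that slows it. The solution control contains no vesicles, so it cannot test any of this.

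Could the lead be intrinsic instead? Yes, the vesicles might differ in size or packing, and a hydrophilic grade of PTFE would weaken my argument. But the lead is modest, so a small membrane effect could erase it. Six cells improve precision without removing that bias.

I therefore expect the 2.7% version to lose its lead on nylon, and quite possibly to release more slowly than the 1% version. I am only moderately confident of that direction, but much surer that the PTFE profiles cannot justify nylon limits. Run the same batches of both formulations on nylon during development, and write the sampling times and provisional limits from those profiles.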